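Biochemists tend to assume that blocking a membrane first only reduces background. With spotted lipids it can also erase true binding, possibly because the blocking protein hides the lipid head groups from the protein being tested.

Purifiers similarly expect a soluble histidine-tagged protein to bind nickel. Fusions with positively charged peptides often wash through, perhaps with their tags concealed. In each case, the target is present but goes unrecognised.

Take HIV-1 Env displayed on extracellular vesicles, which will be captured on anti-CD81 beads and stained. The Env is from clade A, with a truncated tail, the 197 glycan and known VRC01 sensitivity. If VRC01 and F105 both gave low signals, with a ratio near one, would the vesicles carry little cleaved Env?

The inference rests on one docking site, and an obstacle there mimics a shortage. The glycan could cover the CD4 binding site as the blocker may cover a lipid, condemning a good preparation. On cells, well-expressed, cleaved clade B Env can barely stain with VRC01 despite being neutralized by it. For these vesicles, that remains a suspicion.

The glycan is built in, so test other sites. Measure total Env with 2G12 and PGT121, subtracting the signal from Env-free vesicles throughout. Normalize PGT151 and F105 separately to that total, alongside cleaved and uncleaved controls. Shielded, cleaved Env should show strong PGT151 and weak F105, and that pattern justifies keeping the preparation whatever its VRC01/F105 ratio.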